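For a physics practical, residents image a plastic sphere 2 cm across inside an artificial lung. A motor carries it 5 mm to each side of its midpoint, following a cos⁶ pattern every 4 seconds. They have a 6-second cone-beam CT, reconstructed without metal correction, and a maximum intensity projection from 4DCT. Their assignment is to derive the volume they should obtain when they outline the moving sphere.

A sphere of diameter d traveling a distance 2A sweeps two hemispheres and a cylinder, giving πd³/6 + πd²A/2.

Each projection records one instant, so briefly visited positions contribute few angles. With exhale-weighted motion at amplitudes from 15 mm, this collapses a 2 cm sphere's fast-scan outline to nearly its static size.

Here A is only 5 mm, and the sphere's extreme positions overlap substantially. The ordinary geometry therefore applies, giving 4.2 + 3.1 = 7.3 cc. Outline both images at −600 HU, clear artifacts in the same lung window, and expect both volumes to approach that value.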